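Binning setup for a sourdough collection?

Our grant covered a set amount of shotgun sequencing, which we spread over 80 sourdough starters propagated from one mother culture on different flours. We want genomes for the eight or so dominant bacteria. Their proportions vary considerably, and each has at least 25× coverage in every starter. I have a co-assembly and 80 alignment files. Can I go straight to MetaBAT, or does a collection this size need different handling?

A coverage table comes from reads landing more or less randomly on contigs, in proportion to contig length and genome abundance. When each entry rests on many reads, it measures abundance well. When a budget is stretched to 1–2× per sample, short contigs and rare genomes get few reads or none, and coverage-based binners can lose accuracy. In that case you would sequence fewer samples more deeply or fit a multinomial mixture to the raw counts.

You have 25× or more per target in every starter. With 150-base reads, even a 3 kb contig collects about 500 reads per sample, so your table is nowhere near sparse.

Go ahead with MetaBAT. Build the depth table from all 80 alignments, one coverage profile per starter, and use the normal contig cutoff. The differences among flours help separate the genomes, so keep every starter.

Reports on the best sample count are inconsistent, so let your own bins be the check. Assess completeness and contamination with single-copy markers, and confirm that each bin's contigs agree taxonomically. Close strains may still share a bin.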